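Why might more DNA damage give less light from a damage sensor? High doses of hydrogen peroxide trigger the polymer that a split-luciferase sensor detects, yet suppress its glow, possibly because oxidation interferes with the light-producing reaction.

Conversely, removing the gene-activating helpers CBP and p300 can boost production of a protein from an inducible transgene. Its chromosome binding may then look intact, possibly because additional molecules make up for each one binding less well. Either treatment tampers with its own measuring device.

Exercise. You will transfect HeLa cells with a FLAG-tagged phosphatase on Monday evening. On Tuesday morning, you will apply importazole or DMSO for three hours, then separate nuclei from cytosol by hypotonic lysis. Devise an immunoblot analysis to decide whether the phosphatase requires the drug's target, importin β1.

Solution. Your measuring device is also maintained by the treated cells, so harm to its production can masquerade as a specific effect. Like the luciferase light or the transgene's protein, total FLAG signal may change independently. Here it can fall: importazole may reduce transient expression within three hours, weakening even the cytosolic band and inflating the apparent import defect.

Include a non-nuclear FLAG control with the same promoter. After correcting for loading, divide the phosphatase's nuclear retention by its cytosolic retention, each relative to DMSO. Keeping 50% and 85%, for example, would give 0.59. Require values reproducibly below one, without similar nuclear loss in the control. Experience differs among labs, so use whole lysates to test whether either protein declines and whether the control is representative.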